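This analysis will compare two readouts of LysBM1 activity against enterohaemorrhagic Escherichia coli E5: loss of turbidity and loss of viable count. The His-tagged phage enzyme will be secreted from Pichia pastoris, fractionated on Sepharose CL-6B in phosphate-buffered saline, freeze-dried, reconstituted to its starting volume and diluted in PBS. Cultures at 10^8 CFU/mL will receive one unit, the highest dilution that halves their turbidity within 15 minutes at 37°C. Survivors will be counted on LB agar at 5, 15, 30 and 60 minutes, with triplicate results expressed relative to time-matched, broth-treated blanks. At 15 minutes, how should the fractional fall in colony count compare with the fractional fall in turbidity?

Let's start with what one unit fixes: turbidity falls by about half in 15 minutes. If every affected cell vanished optically and all the others stayed healthy, we would go from 10^8 to roughly 5 × 10^7 CFU/mL. But a cell can be fatally damaged while still scattering light, and ghosts and debris scatter too. If dead cells retained, for illustration, 30% of their scattering, we would need about 70% killing to halve turbidity. The clocks also differ, because we read turbidity immediately, while damaged cells face dilution, spreading and hours on agar, possibly with enzyme still bound. Both effects make the colony loss larger.

Could material from the column buffer be doing the killing? Sepharose CL-6B separates by size, and we are running it in PBS, so despite the His tag there is no imidazole or high-salt eluent. Reconstituting to the starting volume returns us to roughly 150 mM salt, and further dilution is also in PBS. We would need several times that concentration for serious osmotic stress, and E. coli readily tolerates an hour in ordinary PBS. We can dismiss that explanation.

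We should also compare growth with the assay time. With a doubling time of 20 to 30 minutes, our broth blank could grow roughly 1.4 to 1.7 times in 15 minutes. A modest addition of PBS instead of broth will barely change growth in a culture, but the choice of baseline matters. We should express both readouts against the same time-matched blank, after subtracting the medium's absorbance.

At 15 minutes, then, we expect the fractional fall in colony count to be at least as large as the fall in turbidity, and probably larger. Turbidity should be down by about half, or somewhat more against a growing blank, with a smaller fraction still forming colonies. The unit definition cannot tell us the size of that gap, which is what the plating will measure.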